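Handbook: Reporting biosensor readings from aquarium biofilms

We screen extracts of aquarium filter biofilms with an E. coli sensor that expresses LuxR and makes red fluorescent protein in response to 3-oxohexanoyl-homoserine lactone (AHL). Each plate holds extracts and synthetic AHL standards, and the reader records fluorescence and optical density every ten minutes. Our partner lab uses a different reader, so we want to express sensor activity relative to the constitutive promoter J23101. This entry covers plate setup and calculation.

1. Build the J23101 reference with the sensor's backbone, reporter, ribosome binding site and promoter–reporter junction, so that the ratio reflects promoter activity.

2. Preferably include the same LuxR cassette in the same position. Its burden can lower reporter output without slowing growth.

3. Give the reference solvent only, never AHL standards or biofilm extract. This step matters most. LuxR and AHL together can repress J23101, modestly at 10 nM to 1 μM and by perhaps three quarters or more near 20 μM. Losing a fraction r inflates the ratio by 1/(1 − r), so treating both strains alike could exaggerate the richest samples most.

4. If the reference must receive extract, use a version without LuxR and measure the cassette's burden separately. AHL alone is not known to repress J23101.

5. Subtract backgrounds from fluorescence F and optical density OD. Calculate S = (dF/dt)/OD and average it over exponential growth to estimate reporter synthesis per cell.

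6. Calculate Relative Promoter Units as RPU = S(sensor)/S(reference without activated LuxR). Use one denominator for all standards and extracts, because a denominator that falls with dose distorts the response curve.

7. In separate diagnostic wells, measure J23101 with and without LuxR, each with and without your working AHL dose. For the LuxR strain, calculate r = 1 − S(with AHL)/S(without AHL). Test PlacIQ alongside it. A drop requiring both components while PlacIQ holds steady indicates specific repression, whereas a fall in both promoters suggests a global effect. Healthy growth does not exclude repression.

8. Repeat this check if J23101, J23102 or J23104 drives luxR or another sensor gene, since all three are susceptible.

9. Report the reference's LuxR and AHL status so that the partner lab can reproduce it. Evidence for the repression is limited and its mechanism is unknown, so measure it locally instead of correcting by the rough sizes above.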